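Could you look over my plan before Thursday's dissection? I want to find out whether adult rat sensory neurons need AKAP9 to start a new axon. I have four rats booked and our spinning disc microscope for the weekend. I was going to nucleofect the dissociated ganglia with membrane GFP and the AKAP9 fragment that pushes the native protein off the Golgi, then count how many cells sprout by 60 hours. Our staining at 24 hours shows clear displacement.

Switch to CRISPR knockout for the weekend movie. The fragment compromises survival over several days, however good your early staining looks. Sick cells would pass for blocked cells, and those remaining might simply express little fragment. Its safe window is poorly documented, so track survival whenever you use it.

On Thursday, allow one rat, about a million cells, per reaction. Deliver your GFP with a BFP-marked AKAP9 Cas9 plasmid, at most 2 µg altogether, and change the medium two hours later. Prepare non-targeting controls and, ideally, a second guide, which may mean booking more animals. Although existing protein must turn over, expect less AKAP9 by 48 hours and most knockout cells to remain axonless. Verify the loss then by AKAP9/GM130 staining.

From 24 hours, take 20–50 ms exposures every 15 minutes. With labels hidden, calculate each rat's fraction of living, initially axonless cells that form a sustained axon. Tally deaths separately and confirm comparable survival.

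Your fragment remains useful at 24–36 hours for linking the effect to the Golgi pool.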